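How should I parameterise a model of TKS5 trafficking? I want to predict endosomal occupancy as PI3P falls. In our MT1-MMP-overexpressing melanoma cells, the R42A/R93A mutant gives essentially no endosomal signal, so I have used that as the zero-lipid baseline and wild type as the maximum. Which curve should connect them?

Treating that mutant as "zero lipid" is common, but it also removes MT1-MMP association, so any curve will exaggerate PI3P sensitivity. R42A alone loses detectable lipid binding while keeping association and most recruitment. R93A loses association and recruitment while keeping most lipid binding.

Verify both single mutants by lipid assay and MT1-MMP co-immunoprecipitation. Then estimate your baseline from R42A endosomal intensity at matched expression, checking it against wild type after 15 minutes in 6 µM SAR405 to deplete PI3P. Remeasure before modelling endogenous MT1-MMP levels, where lipids could matter more.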